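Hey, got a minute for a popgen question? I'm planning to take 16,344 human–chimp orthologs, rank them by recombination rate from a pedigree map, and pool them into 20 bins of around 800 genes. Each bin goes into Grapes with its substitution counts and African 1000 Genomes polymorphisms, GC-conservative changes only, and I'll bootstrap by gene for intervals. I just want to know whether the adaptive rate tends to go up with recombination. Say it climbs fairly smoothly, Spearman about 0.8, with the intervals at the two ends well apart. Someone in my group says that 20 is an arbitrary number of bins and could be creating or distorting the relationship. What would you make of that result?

Grapes needs pooled genes because a single human gene has too few polymorphisms and substitutions to fit a distribution of fitness effects. Binning trades resolution for precision: fewer bins give steadier estimates, and more give a finer but noisier curve. Your bins are ordered by an independent pedigree map, contain separate genes and are fitted separately, so the cut points have no way to manufacture a steady climb from a flat relationship.

Bin number does affect the Spearman coefficient, because pooling averages away scatter. Your 0.8 describes the 20 bins and shouldn't be read as a correlation among individual genes. But with a smooth rise and well-separated intervals at the ends, 10 or 40 bins should give the same direction. Using GC-conservative changes also deals with biased gene conversion.

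So I'd take the result at face value: the adaptive rate tends to rise with recombination. Show the curve with its bootstrap intervals, give the difference between the ends, and state the bin number. Twenty is a perfectly reasonable choice.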